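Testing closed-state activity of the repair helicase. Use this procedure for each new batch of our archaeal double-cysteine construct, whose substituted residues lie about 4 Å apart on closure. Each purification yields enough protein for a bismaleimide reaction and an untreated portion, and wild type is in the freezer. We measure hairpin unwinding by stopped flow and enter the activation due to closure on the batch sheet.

The customary control is untreated mutant in 10 mM DTT, but it may already be held closed by its own disulfide, making activation look too small.

1. Collect early time points for the control too, because you should expect it to unwind like locked enzyme.
2. Reduce the reference portion, desalt it and crosslink without delay, because maleimides cannot react with oxidized cysteines.
3. Test both portions and wild type with 0, 10, 25, 50, 100 and 150 mM fresh DTT. The crosslink is stable, so this separates disulfide opening, which affects only untreated mutant, from inhibition of all three.
4. Use the least DTT and incubation time at which untreated activity, divided by crosslinked activity, levels off at a low value. Be prepared to pass 50 mM, but trust your titration, because evidence for that threshold is limited.
5. Put this concentration in both syringes for every sample, since dilution on mixing may let the bond return.
6. Before recording activation, acid-quench an aliquot, alkylate it in denaturant and check it by mass spectrometry, because activity alone does not establish redox state.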